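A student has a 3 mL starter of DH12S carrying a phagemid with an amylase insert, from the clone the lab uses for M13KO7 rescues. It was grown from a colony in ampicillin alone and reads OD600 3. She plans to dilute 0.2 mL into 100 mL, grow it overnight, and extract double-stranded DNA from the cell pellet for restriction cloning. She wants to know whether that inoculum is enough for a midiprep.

When DH12S secretes phagemid ssDNA with M13KO7, yield follows the number of cells originally infected. That is why such cultures are infected near OD600 0.6 and left undiluted. Labs disagree on how general this is, so anyone making ssDNA should compare diluted and undiluted cultures on a gel.

Here, however, the product is double-stranded plasmid inside uninfected cells. The phagemid replicates from its plasmid origin and passes to daughter cells under selection, so the usual reasoning applies:

DNA mass = cells at harvest × copies per cell × mass per copy.

Her inoculum contains 3 × 8 × 10⁸ × 0.2, or about 5 × 10⁸ cells. If the 100 mL culture returns to OD600 3, it will contain 2.4 × 10¹¹. That 500-fold increase takes about nine doublings, which fit easily into one night. A larger inoculum would only reach the same density sooner.

She should dilute as planned into medium containing ampicillin, shake overnight at 37 °C, and perform the standard midiprep, confirming the product by absorbance and a diagnostic digest.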